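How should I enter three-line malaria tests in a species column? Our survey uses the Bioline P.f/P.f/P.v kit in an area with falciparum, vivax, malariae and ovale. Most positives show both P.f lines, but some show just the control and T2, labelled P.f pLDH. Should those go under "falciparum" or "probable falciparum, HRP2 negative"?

Best answer: Neither label is safe. Despite its name, T2 appears to react with most malariae and ovale infections, typically with no other test line. Even "probable falciparum" would hide those species and suggest deletions that may not exist. Add a category called "malaria positive, species unresolved", which counts towards total malaria only. Treat promptly, covering possible falciparum, and settle the species by four-species PCR or expert microscopy. Reports of this cross-reaction are mixed, so compare your own line patterns with PCR to see whether it holds locally.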